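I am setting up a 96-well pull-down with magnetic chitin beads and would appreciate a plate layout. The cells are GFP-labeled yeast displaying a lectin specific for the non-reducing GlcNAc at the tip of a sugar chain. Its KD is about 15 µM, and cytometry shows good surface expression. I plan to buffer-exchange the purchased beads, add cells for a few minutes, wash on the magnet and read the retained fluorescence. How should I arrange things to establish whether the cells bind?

Make chitinase pretreatment of the beads the main variable. Buffer exchange alone may leave too few reachable chain tips for a cell to grip several together, so even a working lectin could read as background.

1. Save some washed beads undigested.
2. Partially digest the rest with a blend of endo- and exochitinases to open new tips. Try 0.1–1 mg/mL, pH 6 and 25 °C for 15, 60 and 240 minutes, treating these settings as guesses to refine.
3. Wash repeatedly on the magnet to remove sugars that would occupy the lectin.
4. Give each bead preparation, including the undigested one, replicate wells with displaying cells, GFP-labeled non-displaying cells, displaying cells plus free GlcNAc, and no cells. Include 10 mM CaCl₂ if the lectin needs calcium.
5. Divide retained by input fluorescence, subtracting the matching blanks from both.

Look for a signal that requires both display and digestion and falls with free sugar. Use the least digestion that delivers it. The evidence covers just one bead source, so verify that yours remain whole and still collect on the magnet.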